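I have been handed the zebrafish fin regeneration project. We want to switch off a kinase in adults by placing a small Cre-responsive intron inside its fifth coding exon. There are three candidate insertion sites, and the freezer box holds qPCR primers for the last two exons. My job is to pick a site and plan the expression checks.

I should pick a site where losing the rest of exon 5 causes a frameshift and early stop, then assay that segment's junction with exon 6. The inserted donor could jump straight to exon 6, occasionally before Cre and, if this locus is susceptible, almost always afterwards. Our freezer primers would count those shortened messages as healthy.

I'll express both assays as 100 × 2^(−ΔΔCt) percent of wild type, with and without Cre. A shortfall at the new junction would point to skipping. Experience with other alleles is mixed and gives me no odds, so our fish need their own check.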